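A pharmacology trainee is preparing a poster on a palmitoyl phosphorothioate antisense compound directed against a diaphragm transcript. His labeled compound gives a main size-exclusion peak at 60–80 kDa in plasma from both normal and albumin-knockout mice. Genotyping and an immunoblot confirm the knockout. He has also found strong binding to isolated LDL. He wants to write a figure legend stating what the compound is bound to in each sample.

**1. Can he label the normal peak albumin and dismiss the knockout peak as contamination?**

No. A column reports size, so neither peak identifies a protein. The idea that losing albumin must send the compound to lipoproteins ignores its phosphorothioate backbone, which binds proteins in its own right. Histidine-rich glycoprotein (HRG) is near albumin in size and binds with low-nanomolar affinity whether or not palmitate is attached. An unmoved peak is therefore reasonable, even if albumin normally carries most of the compound.

**2. How can he work out the likely carriers?**

He should measure dissociation constants for conjugated and unconjugated compound, for example by fluorescence polarization with 2 nM probe. The panel must include HRG and transferrin as well as albumin, HDL and LDL.

For each, he calculates w = C/Kd from the molar binding-site concentration C. Its share at trace levels is approximately w/(1 + Σw). Suppose, for practice, that albumin scores 1,600, HRG 240, HDL 35 and LDL 20. LDL ranks last despite its tight binding because its particles are so scarce.

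He then removes albumin, adjusts for measured compensation and totals the shares in each elution window. If the remaining concentrations double, as most plasma proteins roughly do in these knockouts, HRG takes 480/591, or about 80%. The main peak would stay where it was.

**3. What must he check before naming a protein?**

He should run free probe and unconjugated controls alongside his whole-plasma samples, and titrate each plasma to compare overall affinity. He must then selectively deplete the candidate and add it back, looking for the signal to fall and recover. HRG is an unconfirmed explanation resting on sparse evidence, so until then the legend should say "60–80 kDa complex." It should also give the probe concentration, since scarce carriers may saturate at therapeutic levels, and acknowledge that columns can lose rapidly dissociating complexes.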